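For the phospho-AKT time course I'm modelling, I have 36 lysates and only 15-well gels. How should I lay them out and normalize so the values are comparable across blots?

Run three gels, each with 12 lysates, one ladder and two lanes of a common reference. Make the reference by pooling your lysates, favouring stimulated samples so its phospho-AKT band is solid, and freeze enough single-use aliquots for repeats.

If you have three replicates of 12 time points, put one complete replicate on each gel. Otherwise, spread times and conditions evenly across gels, so blot differences can't masquerade as kinetics. Randomize the lane order and put the references apart, say in lanes 4 and 12, to reveal uneven transfer. If your edge lanes distort, use four gels of nine lysates instead.

Load equal protein, typically 10 to 20 µg, after running a twofold dilution series of the pool to confirm that both antibodies respond linearly up to your expected peak. Process all blots together, ideally detecting phospho-AKT and total AKT in two fluorescence channels.

After background subtraction, divide phospho-AKT by total AKT in each lane, then by the mean of that ratio in the same blot's references. Image a total protein stain before blocking too, and use it as the denominator if total AKT changes with treatment. Avoid normalizing to time zero, because that faint band's noise spreads into every point. For modelling, you can absorb any remaining blot differences by fitting one scale factor per blot.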